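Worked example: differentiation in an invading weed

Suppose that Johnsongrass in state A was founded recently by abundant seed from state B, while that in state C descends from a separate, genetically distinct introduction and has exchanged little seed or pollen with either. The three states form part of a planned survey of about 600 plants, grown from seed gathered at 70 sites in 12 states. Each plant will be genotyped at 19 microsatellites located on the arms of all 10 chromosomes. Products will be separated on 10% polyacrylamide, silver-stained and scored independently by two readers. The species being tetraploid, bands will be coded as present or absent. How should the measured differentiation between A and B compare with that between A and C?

Let's start with the history. Abundant seed carries a representative sample of B's alleles into A, and a recent founding leaves little time for drift. C starts with different frequencies, and little gene flow has evened them out. Now imagine that we get the opposite ranking, although both readers agree on every band. What could they have missed?

We might blame selection, if A and C share conditions that favour the same variants. But microsatellites are mostly close to neutral, and we have 19 across all ten chromosomes. Selfing and clonal spread can extend hitchhiking, yet selection would still have to move many loci quickly, and specifically towards C's alleles. One or two odd loci are plausible, and dropping each in turn would expose them. A reversal is very unlikely.

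Next we might blame the bands themselves. Presence or absence hides dosage in a tetraploid, and different alleles can migrate together, so both readers could agree while missing real differences. That would blur the distances and alter their scale. To erase the contrast, though, it would have to conceal most of C's distinctiveness across 19 typically multiallelic markers. It also gives us no reason for A to look more like C than like its own source.

So we should expect A and B to show clearly lower differentiation than A and C. Using a band-based measure such as PhiPT from AMOVA, the A–B value should be small, though not necessarily zero given local structure among sites, and A should cluster with B while C stands apart. The similarity alone would not tell us which way the seed travelled.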